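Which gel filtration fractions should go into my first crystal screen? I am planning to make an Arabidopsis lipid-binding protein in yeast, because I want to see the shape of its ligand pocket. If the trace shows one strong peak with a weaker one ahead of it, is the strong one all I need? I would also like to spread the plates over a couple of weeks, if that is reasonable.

Two peaks arise when the column sorts species of different sizes, with the larger emerging first. Check on a gel that both contain your protein, since the early one could be a dimer. Their heights tell you about abundance and cannot tell you which will crystallize.

The cautionary example is a His-tagged bacterial protein produced in E. coli. Its small dimer pool is reportedly the only one to give crystals, and days at 4 °C swell that peak while the protein's ability to crystallize fades. For a plant protein, that is grounds for testing both peaks, with no presumption about the winner.

Concentrate the two pools separately and plate them immediately. Freeze the remainder in liquid nitrogen, and prove that a thawed tube crystallizes before planning around it. If you later want to build up dimer in the fridge, try a small amount for three days, separate it and promptly repeat an established hit at the same concentration. Go further only if it performs as well as fresh dimer did. For your first screen, plate both pools on column day.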